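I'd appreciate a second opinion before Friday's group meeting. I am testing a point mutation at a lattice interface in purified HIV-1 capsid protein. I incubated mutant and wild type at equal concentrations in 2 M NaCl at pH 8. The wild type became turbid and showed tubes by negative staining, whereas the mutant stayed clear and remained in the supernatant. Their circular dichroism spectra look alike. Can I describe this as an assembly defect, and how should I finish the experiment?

Yes, you can report an assembly defect under these conditions. A clear NaCl reaction would be misleading with HIV-2, whose wild-type capsid protein fails in that salt even at 3 M with IP6. There you would first switch to 1 M glutamate at pH 7.0. You are working with HIV-1, however, and your wild-type tubes show that the buffer supports assembly. Carry on with NaCl.

1. Repeat the pair with independent protein preparations, matching concentration, temperature and storage buffer.
2. Record absorbance at 350 nm against buffer alone for several hours, so that you can distinguish slow assembly from none.
3. Make grids from both reactions before spinning, and search several areas for small assemblies.
4. Sediment the rest for ten minutes at 16,000 × g, then quantify input, soluble and pelleted protein on one gel.

Interface mutations can shift salt tolerance, and findings on salt requirements vary among groups. Check a few NaCl concentrations yourself, and state the range over which the defect holds.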